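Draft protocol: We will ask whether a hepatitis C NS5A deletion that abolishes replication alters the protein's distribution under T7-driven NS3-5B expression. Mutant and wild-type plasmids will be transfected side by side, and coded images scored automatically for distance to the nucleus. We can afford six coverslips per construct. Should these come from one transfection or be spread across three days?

Comments: Observer bias is the usual objection, but coding and automatic scoring cover it.

A disabled mutant also raises the question of whether lower activity alone changes the picture. For partly defective NS5A mutants, that calls for replicons and equally impaired controls, because plasmid patterns can differ.

This mutant cannot replicate at all, however, so an expression system is the proper choice. Neither construct replicates here, leaving no replication difference to confound them. Labs obtain mixed results across expression systems, but your question is confined to one, and repeats will check consistency within it.

1. Transfect on three days, with two coverslips per construct each day.
2. Summarize distances per cell, then compare across days.
3. Report the result as applying to T7-driven expression.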